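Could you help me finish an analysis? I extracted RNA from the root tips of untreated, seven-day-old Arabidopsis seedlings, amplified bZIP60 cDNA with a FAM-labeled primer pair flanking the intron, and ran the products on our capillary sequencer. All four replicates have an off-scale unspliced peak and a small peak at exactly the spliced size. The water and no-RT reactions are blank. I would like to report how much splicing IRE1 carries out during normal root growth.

First find out how much of that peak appears without splicing. Unspliced bZIP60 template can itself yield a reproducible spliced-size PCR product, probably because of its double hairpin. Your blanks lack that template, so they cannot reveal this.

1. Amplify replicate genomic DNA reactions beside the root cDNA, approximately matching unspliced template input and keeping primers, polymerase, cycling and capillary run identical. Include IRE1 double mutant cDNA if available, and DTT-treated seedlings.
2. Dilute the templates. If the unspliced signal saturates whenever the small peak is measurable, abandon percentages, which would be inflated.
3. Process a series of in vitro transcribed spliced RNA, roughly 1 to 1,000 copies, like your samples. Fit peak area against copies within the linear range.
4. Calculate copies per microgram as N × D / m − B, using interpolated copies N, cDNA dilution factor D, micrograms of RNA m, and genomic background B on the same scale.

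The mutant should correct to about zero, and DTT should be clearly positive. Unless roots exceed the background mean by three standard deviations, report "no splicing detected above background."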